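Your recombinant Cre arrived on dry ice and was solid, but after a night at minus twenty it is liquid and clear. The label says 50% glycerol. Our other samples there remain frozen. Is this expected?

Yes, that is expected. A 50% glycerol buffer freezes on dry ice, at about minus 78, but stays liquid at minus 20. Your other samples presumably contain little or no glycerol, and their staying frozen shows that the freezer is cold. A clear solution is just what you want, and that single thaw should do no harm.

Keep it at minus 20 unless the datasheet says otherwise, ideally away from the door in a freezer without automatic defrost. Spin it briefly before opening, use a cold block at the bench, and pipette slowly because it is viscous. Dilute only what you need that day, as the enzyme keeps best in its storage buffer.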